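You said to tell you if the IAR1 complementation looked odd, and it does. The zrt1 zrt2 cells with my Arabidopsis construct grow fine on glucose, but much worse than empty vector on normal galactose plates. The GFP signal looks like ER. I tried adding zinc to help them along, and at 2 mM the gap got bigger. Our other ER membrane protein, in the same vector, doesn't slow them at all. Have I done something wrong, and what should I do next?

I doubt you've done anything wrong. My best bet is that IAR1 moves zinc from the ER into the cytosol, as proposed for its relatives ZIP7 and yeast Yke4, and the excess may slow even zrt1 zrt2 cells. An ER protein wouldn't be expected to replace surface uptake. The other candidates are misfolding, which your healthy ER control makes less likely, and disturbance of another metal, particularly manganese.

First, try rescue with the cell-permeable chelator TPEN. Pregrow three transformants each in raffinose and spot tenfold dilutions on galactose with and without 20 µM TPEN, including empty vector and your other ER protein. Lower the dose if the vector strain struggles. The IAR1 strain itself must grow better, since inhibiting the control also narrows the gap. Rescue is consistent with zinc transport into the cytosol, because chelation shouldn't relieve an expression burden.

Your zinc result fits, but two unrelated stresses can also widen a gap. Repeat it with 0, 0.5, 1 and 2 mM zinc and a parallel manganese series, comparing liquid growth rates too. TPEN binds other metals, so check zinc with a ZRE-lacZ reporter under mild zinc limitation and with alkaline phosphatase activity. Both should fall if zinc moves from the secretory pathway to the cytosol.

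A good further control is an alanine substitution at a conserved histidine in transmembrane helix 4 or 5. If that restores growth with the same GFP level and location, transport is the likely cause. If it stays toxic, suspect folding stress and reduce expression with a weaker promoter.

You can also try zrc1 cot1 cells, which buffer zinc poorly, starting at 0 to 200 µM. Greater sensitivity with IAR1 would give you a convenient assay.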